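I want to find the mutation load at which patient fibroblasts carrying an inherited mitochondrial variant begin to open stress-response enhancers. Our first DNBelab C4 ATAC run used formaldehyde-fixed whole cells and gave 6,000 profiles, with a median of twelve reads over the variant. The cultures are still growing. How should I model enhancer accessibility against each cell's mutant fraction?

Twelve reads estimate mutant fraction too loosely to locate a threshold, so remake the libraries before modelling. On C4, formaldehyde depresses mitochondrial recovery, perhaps because crosslinked templates amplify poorly. Replace it with 1 mL of cold absolute methanol, holding washed cells on ice for 10 minutes. Rinse with PBS, permeabilize using 0.1% NP-40 as the only detergent, and wash before tagmentation. Roughly half the fragments may then be mitochondrial, but few cell types have been checked, so pilot one culture. Then fit accessibility against mutant fraction, allowing for binomial sampling error.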